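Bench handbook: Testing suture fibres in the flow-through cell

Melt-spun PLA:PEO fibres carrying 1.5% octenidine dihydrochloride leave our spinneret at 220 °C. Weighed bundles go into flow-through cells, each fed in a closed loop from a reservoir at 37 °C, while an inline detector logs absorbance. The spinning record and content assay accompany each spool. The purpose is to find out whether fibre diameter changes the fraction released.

The 220 °C spinneret matters most here, because such heat can leave octenidine poorly water-soluble, though still active.

1. Heat loose drug according to the spinning record, so it represents what the fibres contain.
2. Determine its solubility at 37 °C in water and 2 wt% Tween 20, since this effect is sparsely documented.
3. Begin with Tween in the reservoir. Circulating water can conceal nearly all releasable drug, along with any diameter effect.
4. Use a loop volume of at least 3 × bundle drug load / heated-drug solubility, because faster pumping cannot overcome saturation.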